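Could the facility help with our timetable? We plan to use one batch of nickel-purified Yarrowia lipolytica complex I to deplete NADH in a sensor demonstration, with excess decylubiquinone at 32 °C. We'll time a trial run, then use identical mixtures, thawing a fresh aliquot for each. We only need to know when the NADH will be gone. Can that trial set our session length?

Loss of activity between sessions would be most people's concern, but your fresh aliquots address it.

A pooled signal does exaggerate any single contributor, as when fungal "pathogen" reads from grass pots include a probable moss parasite. Your batch may well contain NDH2, an alternative dehydrogenase that co-purifies variably. In mutant comparisons it makes inactive complex I look active and piericidin-resistant, so those require deamino-NADH.

That error arises only when you attribute the rate to complex I. You need the total, and every aliquot holds the same mixture of enzymes. Time the trial with ordinary NADH, follow absorbance at 340 nm until it levels off, and book that interval plus setup time.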